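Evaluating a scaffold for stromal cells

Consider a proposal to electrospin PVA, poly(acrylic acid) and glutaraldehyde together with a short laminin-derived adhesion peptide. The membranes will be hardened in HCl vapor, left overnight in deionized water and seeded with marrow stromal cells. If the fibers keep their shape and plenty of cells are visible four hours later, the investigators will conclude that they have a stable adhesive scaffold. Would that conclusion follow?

It would not. These fibers keep their shape while blended peptide gradually leaches into water, and cells visible early on later clump or detach.

Replace the water step with 12 hours in 1 M NaOH at room temperature, which retains the peptide and so improves adhesion. Wash in medium until the pH settles at normal. At four hours, shake the cultures at 50 rpm for 10 minutes before counting. Credit the retained peptide when attachment surpasses that of two controls, plain PVA given NaOH and peptide membranes given water.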